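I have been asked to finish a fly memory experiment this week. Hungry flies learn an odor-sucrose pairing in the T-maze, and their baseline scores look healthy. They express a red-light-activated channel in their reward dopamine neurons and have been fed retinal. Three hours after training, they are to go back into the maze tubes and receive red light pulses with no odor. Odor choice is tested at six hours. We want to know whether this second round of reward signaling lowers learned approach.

Do the maze tubes pose a problem? They would if I were presenting actual sucrose. Sugar alone weakens this memory in housing-type agar vials without added odor, whether training took place in a maze or a vial, but it leaves the memory intact when given in the maze.

My second reward, though, is direct activation of dopamine neurons, and memory loss produced that way doesn't have the vial requirement. I'll deliver the light in the maze as planned, run the usual no-light and genetic controls, and compare scores at six hours.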